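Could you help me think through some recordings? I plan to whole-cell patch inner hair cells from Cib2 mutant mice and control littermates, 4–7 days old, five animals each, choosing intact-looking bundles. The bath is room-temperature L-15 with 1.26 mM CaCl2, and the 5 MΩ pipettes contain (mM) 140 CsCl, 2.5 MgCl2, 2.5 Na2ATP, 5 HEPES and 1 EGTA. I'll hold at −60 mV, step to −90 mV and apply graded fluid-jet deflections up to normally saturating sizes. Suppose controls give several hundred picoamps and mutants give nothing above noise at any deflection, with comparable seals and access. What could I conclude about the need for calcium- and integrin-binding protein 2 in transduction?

The obvious reading is that these inner hair cells need CIB2 to produce a transduction current. Several hundred picoamps in littermates shows that your dissection, solutions and stimulus support transduction, and comparable seals and access argue against poor recordings in the mutants.

What could undo that is a mutant bundle too damaged to respond, making the lost current merely a consequence of degeneration. For that to explain the result, though, practically every tip link would have to be lost or uncoupled in every cell you sampled. You are recording in the first postnatal week and choosing intact-looking bundles. Light microscopy cannot resolve tip links, but partial disorganisation would ordinarily leave a reduced current, and with noise of roughly 10 pA you would see even a small remnant. A moderate shift in sensitivity should likewise leave some response at your largest deflections. Driving force is no explanation either, since the channel reverses near 0 mV and both groups are tested at −90 mV in the same calcium.

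The straightforward reading therefore holds. Consistent absence across five mutants would let you conclude that CIB2 is required for detectable conventional mechanotransduction in early postnatal inner hair cells. The recordings would leave open whether it acts in channel gating, channel delivery or assembly of the transduction apparatus, but the requirement stands whichever of these it proves to be.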